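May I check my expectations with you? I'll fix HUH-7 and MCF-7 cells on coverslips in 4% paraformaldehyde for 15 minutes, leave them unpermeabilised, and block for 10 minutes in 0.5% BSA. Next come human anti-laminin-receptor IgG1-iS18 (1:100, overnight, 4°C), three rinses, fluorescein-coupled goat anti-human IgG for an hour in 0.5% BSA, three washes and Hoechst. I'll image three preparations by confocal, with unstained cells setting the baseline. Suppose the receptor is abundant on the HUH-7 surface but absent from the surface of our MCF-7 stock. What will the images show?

With unpermeabilised cells, the antibody should mainly reach the outer surface, so the signal should follow surface receptor. Unstained cells only account for autofluorescence, which makes me wonder whether the secondary could stick by itself and mimic a positive result.

For that, it would need something substantial to bind. These are epithelial tumour lines, without the Fc gamma receptors that cause trouble on macrophages or the surface immunoglobulin of B cells. Your block is short, but BSA is also present during the secondary incubation, and three washes follow. Both lines receive the same reagents too, so general stickiness would appear on MCF-7 as well. I'd expect a faint haze at most, far below the signal from an abundant receptor.

At matched confocal settings, HUH-7 should show clear green staining around the cell periphery, possibly patchy or punctate, while MCF-7 should stay at or just above the unstained baseline. Both will have blue Hoechst-stained nuclei, and the contrast should hold across all three preparations.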